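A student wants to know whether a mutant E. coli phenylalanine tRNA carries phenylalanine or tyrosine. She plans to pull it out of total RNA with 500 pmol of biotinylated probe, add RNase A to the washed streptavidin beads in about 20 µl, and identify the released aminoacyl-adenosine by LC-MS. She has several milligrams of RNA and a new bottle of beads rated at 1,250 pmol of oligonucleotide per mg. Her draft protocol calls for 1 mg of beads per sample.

**Question 1. What bead mass should she use, and why?**

She should start with 0.5 mg. The mass is roughly 1.25 × probe amount ÷ rated oligonucleotide capacity, or 1.25 × 500 ÷ 1,250. A full milligram looks safer, but the instrument sees only product that is both captured and released. Once the probe is covered, more beads capture little extra, and in so small a digest a doubled pellet can cost well over half the signal. Poorer digestion is the suspected cause, though product may also be adsorbed or trapped.

**Question 2. How should she make the measurement?**

She should hybridize 250 µg of RNA with the probe in 500 µl of 2× SSC, pH 4.8, for one hour at 50°C, then cool, capture, and wash in that buffer. She resuspends the beads in 10 µl of buffer and adds 11 µl of RNase A (1.5 U/µl in 200 mM sodium acetate). After ten minutes at room temperature, she quenches with 2.2 µl of 50% trichloroacetic acid and centrifuges.

A fixed aliquot receives a fixed amount of leucine-enkephalin standard. She measures the leftover supernatant because pellets retain varying amounts of wash. For each amino acid, she sums the 2′ and 3′ isomer peaks and calculates (analyte area ÷ standard area) × (total supernatant volume ÷ aliquot volume). Controls lacking RNase or using an unrelated probe should show no product.

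**Question 3. What if the peaks are small?**

She should try more RNA first, since extra probe is a less dependable remedy. The evidence for the bead penalty is narrow, so she should also split one preparation and test 0.25, 0.5, and 1 mg in triplicate. She keeps the smallest mass giving nearly maximal signal. Bead mass and RNA input then stay fixed, so that changed recovery is not read as changed charging.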